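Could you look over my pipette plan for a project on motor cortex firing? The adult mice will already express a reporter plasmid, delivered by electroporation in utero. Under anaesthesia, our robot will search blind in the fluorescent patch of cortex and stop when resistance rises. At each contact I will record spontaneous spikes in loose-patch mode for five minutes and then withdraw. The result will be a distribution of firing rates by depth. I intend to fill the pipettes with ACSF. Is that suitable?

Your plasmid goes in before birth, so the pipette in the adult experiment only has to find neurons and record their spikes. ACSF does both well.

The filling becomes a problem when a blind pipette must also electroporate plasmid into a neuron in the mouse brain. In that job, saline and ACSF detect cells but fail to label them, and complete potassium gluconate internal solution is the default. Your recordings involve no DNA delivery and no electroporation pulses, and your firing rates do not depend on any new expression.

Follow your usual loose-patch routine. Filter the ACSF, fill an ordinary patch pipette and enter the brain under positive pressure. Lower the pressure for the search, advance slowly, and release it when the resistance rise signals a contact. Record your five minutes, note the depth and withdraw. Divide each cell's spike count by its recording time, then group the rates by depth.

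Go ahead with ACSF in the pipettes, as you planned.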